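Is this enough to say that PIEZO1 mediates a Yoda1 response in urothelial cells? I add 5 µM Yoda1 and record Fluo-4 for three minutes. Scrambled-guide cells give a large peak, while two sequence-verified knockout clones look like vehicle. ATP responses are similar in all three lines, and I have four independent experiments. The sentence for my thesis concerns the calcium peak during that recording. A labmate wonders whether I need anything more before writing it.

A hasty verdict of "insufficient evidence" would send you after multi-day experiments that have no bearing on your sentence. Your reading is right.

Trouble arises when a lost calcium response is used to assign a later effect to PIEZO1. Slow Yoda1 effects often vanish in knockouts too, but protein changes over days can partly persist even when early transcripts are blunted. Findings vary among labs, so anyone making that claim should check each endpoint in their own knockout, and use validated null clones before calling a remainder off-target.

Your endpoint is the three-minute calcium peak itself, and you measured it directly in the knockouts. Nothing is being extrapolated. The ATP response shows that the cells and dye work, and having two clones makes a clonal quirk unlikely.

Calculate peak ΔF/F₀, average the wells within each experiment, and subtract the matching vehicle value. Compare genotypes with experiment as a block, and show representative traces. Then write that the acute calcium response to 5 µM Yoda1 requires PIEZO1 in these cells.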